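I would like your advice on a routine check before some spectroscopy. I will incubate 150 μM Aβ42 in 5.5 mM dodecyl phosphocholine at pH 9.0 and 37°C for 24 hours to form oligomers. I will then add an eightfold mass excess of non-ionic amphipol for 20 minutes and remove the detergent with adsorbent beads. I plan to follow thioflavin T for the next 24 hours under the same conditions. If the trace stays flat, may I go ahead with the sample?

Yes, you may read a flat trace in the usual way. Low thioflavin T fluorescence is misleading when Aβ42 goes into this amount of non-ionic amphipol as monomer at pH 9.0, because fibrils then form with very little signal. Your peptide will already have assembled into oligomers in dodecyl phosphocholine before it meets the polymer. For that preparation, flat fluorescence agrees with electron microscopy, which shows no visible fibrils at 24 hours. The same is true of oligomers left in the detergent.

Keep your order of additions, and keep to the non-ionic polymer. With charged amphipols at up to a twofold mass excess, the oligomers mostly come apart and then aggregate.

For the assay, subtract a blank containing buffer, polymer and dye. Run additive-free Aβ42 alongside as an ordinary positive control, so that you know the dye and reader are responding. You do not need to add microscopy to this routine check. If the control rises and your preparation stays flat through 24 hours, proceed to the spectroscopy.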